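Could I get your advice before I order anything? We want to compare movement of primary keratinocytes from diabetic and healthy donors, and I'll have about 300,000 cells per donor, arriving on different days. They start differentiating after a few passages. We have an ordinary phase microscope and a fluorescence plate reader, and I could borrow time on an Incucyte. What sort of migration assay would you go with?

I would use a gap closure assay with removable two-well silicone inserts, such as ibidi Culture-Inserts, imaged on the Incucyte. Keratinocytes normally close wounds as a sheet, and these inserts give a reproducible 500 µm gap with few cells and without scraping away the coating.

Place them in a 24-well plate coated with collagen I, making sure the surface is dry so that they seal. Seed about 25,000 cells in 70 µL per chamber. Triplicates then take 150,000 cells, leaving half for a second assay or freezing. Once the cells are confluent, usually the next day, lift the inserts, rinse gently and image every hour for 24 hours. Report area covered per hour during the linear phase. Ordinary Incucyte scans can be exported to Fiji for this, but check that your plate is supported and the fields capture the gap.

Use low-calcium, serum-free keratinocyte medium, since serum, calcium and prolonged confluence all encourage differentiation. Run each donor at the same early passage and after the same recovery time, with identical medium lots and glucose concentration. As arrivals are staggered, include a frozen aliquot of one reference keratinocyte batch in every run. Practice on those cells first, and test whether 10 µg/mL mitomycin C for two hours blocks division without toxicity, since growth differences could otherwise look like migration differences.

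With spare cells, I would add sparse single-cell tracking, using about 5,000 per well and images every 10 to 15 minutes. It measures speed independently of growth and becomes the better main assay if some donors will not form a monolayer. If the Incucyte is booked, photographing marked gap positions on your phase microscope at 0, 6, 12 and 24 hours works well. Transwells with a fluorescence readout are only preferable if your question is specifically about chemotaxis.

Your sample size is the number of donors, so prioritize more donors, matched for age and biopsy site, over extra wells.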